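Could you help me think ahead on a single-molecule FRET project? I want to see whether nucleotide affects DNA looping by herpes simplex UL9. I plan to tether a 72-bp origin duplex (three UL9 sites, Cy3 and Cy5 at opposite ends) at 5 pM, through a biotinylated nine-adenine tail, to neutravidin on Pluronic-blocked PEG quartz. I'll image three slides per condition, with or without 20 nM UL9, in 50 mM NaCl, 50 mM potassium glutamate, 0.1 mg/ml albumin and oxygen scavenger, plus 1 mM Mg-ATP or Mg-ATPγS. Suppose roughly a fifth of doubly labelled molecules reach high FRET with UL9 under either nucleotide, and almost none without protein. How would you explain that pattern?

A 72-bp duplex is about 24 nm long, roughly half a persistence length, so its ends will rarely come close enough for FRET unaided. High FRET that requires UL9 therefore implies a strongly bent or looped complex, which proteins bound at separate origin sites could hold together. Could neighbouring DNAs be bridged instead? At 5 pM loading, the tethers should be optically resolved and far beyond each other's reach, so single-step bleaching of each dye is enough to identify individual duplexes.

ATPγS supports binding but is hydrolysed poorly. If ATP turnover drove loop formation, you would expect a substantially smaller high-FRET population with the analogue. Similar fractions argue against that, although three slides could miss a modest difference. The fifth reflects occupancy and conformational balance, and it need not mean that the remaining DNA is unbound. Since both conditions contain nucleotide, asking whether nucleotide binding matters would take a nucleotide-free sample.

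The best explanation is that UL9 bends or loops the origin through binding and protein–protein contacts, without needing ongoing ATP hydrolysis.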